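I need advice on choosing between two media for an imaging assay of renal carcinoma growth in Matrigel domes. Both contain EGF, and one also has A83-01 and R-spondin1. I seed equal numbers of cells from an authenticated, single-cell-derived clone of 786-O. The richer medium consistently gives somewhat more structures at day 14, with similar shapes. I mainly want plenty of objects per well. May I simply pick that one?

A dome's count adds up the structures formed by all the cell types seeded into it. With freshly dissociated kidney tumours, a higher count can mislead, because A83-01 and R-spondin1 encourage accompanying normal epithelium while the cancer generally does without them. Such cultures are best started with EGF and neither of those additives, with matched normal tissue tested alongside to establish which omissions are selective.

You are seeding an authenticated clone of a cancer cell line. Every structure descends from a carcinoma cell, so the additional ones cannot be normal kidney. The straightforward reading is correct, and you can choose the richer medium. There is no need for a normal kidney comparison.

Calculate formation efficiency as structures counted divided by cells seeded, using a fixed size threshold and imaging day. Divide your desired number of objects by that efficiency to set the seeding number, then check that neighbouring structures remain separate enough to measure. Use the same recipe and Matrigel lot throughout, and maintain your usual mycoplasma testing.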